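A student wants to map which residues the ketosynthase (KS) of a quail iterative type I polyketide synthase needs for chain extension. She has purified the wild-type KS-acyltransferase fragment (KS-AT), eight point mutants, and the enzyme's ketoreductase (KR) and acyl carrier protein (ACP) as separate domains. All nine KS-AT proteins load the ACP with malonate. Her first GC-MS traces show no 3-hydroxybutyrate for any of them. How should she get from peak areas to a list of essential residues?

Start from what produces the peak. The KS must be primed, the ACP must be loaded, the two must meet productively, condensation must occur, and the KR must reduce the product. As rough bookkeeping:

Signal ∝ priming × loading × contact × condensation × reduction.

A mutant-to-wild-type ratio is informative only if the factors they share are above zero. Her loading data establish just one factor. Contact can be effectively zero for an ACP removed from its tether, making active and inactive enzymes look identical, and adjusting linkers or conditions may not restore it. She therefore needs to vary the carrier itself. *E. coli* ACP naturally works as a separate protein, which makes it a sensible candidate, although this explanation is unproven and the rescue rests on one bird enzyme.

The procedure follows from the factors.

1. To fix the carrier supply, verify both ACPs by mass spectrometry and equalize their holo concentrations.
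2. To establish priming and loading, look for acetyl-KS and each malonyl-ACP, including a no-AT control. Preload apo-carriers using Sfp and acyl-CoAs if necessary.
3. To vary contact, give wild-type KS-AT (5 µM) each ACP (100 µM) separately. Add 5 µM KR, 50 µM acetyl-CoA, 50 µM malonyl-CoA and 4 mM NADPH in 50 mM phosphate (pH 7.5), 1 mM DTT and 10% glycerol.
4. After three hours at room temperature, hydrolyze each 50 µL reaction with 0.35 M KOH at 65 °C for 20 minutes. Acidify, extract with ethyl acetate, dry, silylate and compare with a 3-hydroxybutyrate standard by GC-MS.
5. To assign the signal, require suppression with cerulenin, without KS, and with a catalytic cysteine-to-alanine mutant.

She can then score mutants on a carrier that works, remembering that losses could reflect recognition of that carrier. If neither works, no residue can be called essential. She should check reduction of each acetoacetyl-ACP, suspect the KS fragment too, and try the intact enzyme.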